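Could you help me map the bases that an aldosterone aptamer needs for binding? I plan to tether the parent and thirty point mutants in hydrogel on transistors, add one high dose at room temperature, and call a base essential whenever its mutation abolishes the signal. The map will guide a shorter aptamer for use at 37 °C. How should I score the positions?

Don't score silence as lost binding yet. On gel-coated transistors, cortisol aptamers can reverse with temperature, or go quiet while still binding in solution, and the pattern varies with sequence. Your mutants might do likewise.

Test parent, mutants and a nonbinding strand at 18, 21, 25, 30, 35 and 37 °C, using triplicate blanks, mid-range doses and near-saturating doses. Compare sign and size. If either shifts, try fitting each curve at a fixed, responsive temperature. Send silent mutants for titration calorimetry, and mark a base essential only where binding is lost.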